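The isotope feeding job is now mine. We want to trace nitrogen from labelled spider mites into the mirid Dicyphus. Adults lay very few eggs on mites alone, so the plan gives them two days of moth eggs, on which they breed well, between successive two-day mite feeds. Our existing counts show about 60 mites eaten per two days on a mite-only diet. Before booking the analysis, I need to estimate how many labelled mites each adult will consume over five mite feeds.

Multiplying 60 by five gives 300, but whose appetite is that? It belongs to a bug that has been short of nourishment for days. Ours will enter each mite feed well stocked and may hardly bother hunting before the eggs return.

I will multiply the baseline by 0.3, giving 18 mites per feed and 90 altogether. Against continuous mite feeding for the same twenty days, that is 0.3 × 0.5, or 15%. Label intake should scale similarly if they drain each mite equally thoroughly, so I must ask whether 90 mites would give a detectable signal.

I cannot lean hard on a factor drawn from one other predator, especially as Dicyphus also feeds on plants. I will run several cycles with unlabelled mites, alongside a mite-only group, and start half the alternating bugs on each food. Both groups will get 90 mites per feed. At each change I will count survivors, record dead bugs and subtract losses on bug-free leaves. The ratio of corrected consumption per mite feed will then replace my 0.3.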